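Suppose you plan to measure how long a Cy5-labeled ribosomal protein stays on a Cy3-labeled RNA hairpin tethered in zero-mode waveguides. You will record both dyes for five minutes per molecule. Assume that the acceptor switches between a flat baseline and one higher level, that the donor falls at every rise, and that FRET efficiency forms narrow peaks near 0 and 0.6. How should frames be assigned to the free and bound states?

**1. When would a cutoff halfway between the states give false binding calls?**

FRET efficiency is A/(A + D), with A the acceptor intensity and D the donor intensity. In some waveguide traces, the acceptor wanders upward while the donor holds steady. The ratio then climbs without any binding within FRET range, and a large excursion can cross the cutoff. Such traces need a rule that also demands a donor drop.

**2. Does anything in this case call for that extra rule?**

No. The acceptor baseline is flat, and each rise already comes with a fall in the donor, as energy transfer requires. There are no acceptor-only excursions to be mistaken for binding. The two peaks are also narrow and far apart, so ordinary noise will seldom carry a frame across the halfway point.

**3. How should you obtain the bound times?**

Subtract background, leave out donor blinks and everything after bleaching, and calculate the efficiency for each frame. Call frames above 0.3 bound, and multiply the length of each bound run by the frame interval. Use that midpoint cutoff throughout.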